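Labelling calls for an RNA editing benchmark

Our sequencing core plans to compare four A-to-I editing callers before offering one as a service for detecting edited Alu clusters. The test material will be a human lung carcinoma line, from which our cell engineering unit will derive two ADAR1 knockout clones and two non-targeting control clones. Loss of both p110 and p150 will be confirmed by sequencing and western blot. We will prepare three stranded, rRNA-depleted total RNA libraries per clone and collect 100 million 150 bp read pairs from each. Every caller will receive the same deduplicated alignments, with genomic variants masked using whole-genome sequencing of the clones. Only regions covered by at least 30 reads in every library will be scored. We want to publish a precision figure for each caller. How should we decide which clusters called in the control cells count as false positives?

Suppose a cluster keeps much of its A-to-G signal in both knockouts. Would that show the call was wrong? Misalignment between repeats would behave that way, but so would editing by ADAR2, which your clones can still make. It works in the nucleus, and rRNA-depleted libraries contain a great deal of intronic Alu sequence that it could have edited. There is thus a risk of publishing real editing as caller error. Findings on the size of this residue are mixed, and a clean ADAR1 blot says nothing about it.

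The reference should therefore lack both enzymes. Knock out ADAR2 in your two ADAR1 knockout clones, sequence them in the same way, and measure mismatch fractions directly over the clusters called in the controls. A false positive is a cluster whose signal is essentially unchanged in those double knockouts. One that falls to background is true, whatever the single knockout shows, and anything between should be reported as ambiguous. Check the residue in your own cells by comparing single and double knockouts, with introns and untranslated regions tallied separately.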